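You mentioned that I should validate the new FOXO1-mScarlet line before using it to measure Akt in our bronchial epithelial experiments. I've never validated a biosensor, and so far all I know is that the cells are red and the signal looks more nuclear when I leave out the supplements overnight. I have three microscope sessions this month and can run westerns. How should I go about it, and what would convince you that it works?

I'd be convinced by a reversible, dose-dependent response that Akt inhibition blocks and westerns corroborate. Your overnight observation is encouraging.

In session one, withdraw supplements for four hours, add a far-red nuclear stain, and image every three minutes. Record a baseline, add 100 ng/mL IGF-1, then add 1 µM MK-2206 two hours later. The cytoplasmic-to-nuclear ratio should rise within 30 minutes, then fall with the drug. Include vehicle wells and avoid the brightest cells.

In session two, titrate IGF-1 from 0.1 to 100 ng/mL, blotting matched wells for pAkt S473, pPRAS40 T246 and their totals. Expect the reporter to saturate before pAkt.

In session three, follow your experimental stimulus for four hours, with and without MK-2206 or capivasertib pretreatment. Any export that survives both inhibitors suggests another kinase, such as SGK, contributes. This can happen for the first hour or so in starved mammary cells given EGF plus insulin, though yours may differ. If it subsides, the reporter is still usable: score Akt once both inhibited traces are back near baseline.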